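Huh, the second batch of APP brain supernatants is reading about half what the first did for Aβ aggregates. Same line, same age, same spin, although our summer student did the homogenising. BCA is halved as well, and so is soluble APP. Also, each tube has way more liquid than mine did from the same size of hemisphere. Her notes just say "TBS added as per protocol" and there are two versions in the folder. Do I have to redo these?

Probably not. It looks as though she used about twice as much TBS, which would explain the extra liquid and why aggregates, total protein and soluble APP all halved together.

Compare the buffer-to-tissue ratios in the two protocols and ask which she followed. Then express both batches per mg of protein, and the gap should largely disappear. As the ratio can slightly affect extraction, run a few samples from each batch on one plate at matched protein concentration, and include batch in your analysis.

I'd only prepare new extracts if hers fall below the quantifiable range even with less assay dilution, or if a gap persists and batch coincides with your experimental groups. Avoid concentrating them, which can alter aggregates, and archive the spare protocol so there's only one to follow.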